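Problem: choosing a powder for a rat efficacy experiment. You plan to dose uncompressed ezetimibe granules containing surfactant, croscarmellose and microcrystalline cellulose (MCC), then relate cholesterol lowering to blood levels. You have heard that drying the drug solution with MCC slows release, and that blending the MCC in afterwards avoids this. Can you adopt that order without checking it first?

Yes, adopt it for this formulation. Loading croscarmellose alone, drying, then adding MCC doubles early release over drying everything together, although both routes give soluble, mostly amorphous drug. In rats, expect a peak concentration about half again as high, with little extra total exposure.

Outcomes differ by lab and drug, and drying with MCC sometimes speeds release. When you characterise the dosing batch, confirm its ranking against jointly dried granules and a dry blend, using triplicate dissolution at 10 and 45 minutes. Plan the experiment with MCC added last.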